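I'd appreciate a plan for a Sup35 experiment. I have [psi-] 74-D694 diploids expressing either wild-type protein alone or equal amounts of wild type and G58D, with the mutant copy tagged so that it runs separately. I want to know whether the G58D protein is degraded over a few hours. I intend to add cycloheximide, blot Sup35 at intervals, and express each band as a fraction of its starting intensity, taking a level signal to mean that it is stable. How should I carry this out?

Chase data arise when you stop new synthesis and watch what becomes of the protein already present. A band fades as protein is degraded or leaves the fraction that you load.

That second route matters in cells carrying Weak or Sc37 [PSI+]. Their soluble Sup35 falls during a chase, probably through capture by aggregates, and G58D at 1:1 removes the fall. A level mutant band there has to be judged against a declining wild-type baseline. Your cells are [psi-], so they have no prion aggregates to capture or release Sup35. Your usual reading is right.

1. Grow three independent cultures of each strain to mid-log phase, and take a starting sample from each.
2. Add cycloheximide at your normal dose for blocking translation. Collect equal culture volumes at one, two and four hours, chilling and harvesting them promptly.
3. Lyse all samples in the same way with protease inhibitors, and heat them to 100°C in SDS sample buffer so that you measure total Sup35.
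4. Blot for Sup35 within the linear range of detection, and correct for loading with a total-protein stain. Probe for a known short-lived protein too, since its disappearance confirms that the block is working.
5. Quantify the tagged and untagged bands separately. Calculate the fraction remaining as the signal at each time divided by the signal at time zero.
6. If a band declines exponentially, plot the natural logarithm of that fraction against time. The decay constant k is the negative of the slope, and the half-life is 0.693 / k. Before attributing any faster decay to the substitution, run wild-type Sup35 with the same tag.

You need no guanidine arm or correction for prion capture. If the G58D fraction stays near 1, report the protein as stable over four hours, and if it falls, report its half-life.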